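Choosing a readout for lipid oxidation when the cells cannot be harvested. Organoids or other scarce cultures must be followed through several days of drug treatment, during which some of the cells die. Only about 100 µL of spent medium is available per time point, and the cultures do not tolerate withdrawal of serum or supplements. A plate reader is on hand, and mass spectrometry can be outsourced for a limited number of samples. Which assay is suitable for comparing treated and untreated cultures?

Measure free 8-isoprostane (8-iso-PGF2α) in spent medium by ELISA, and confirm key time points by LC-MS/MS, since serum can distort immunoassays.

- Pilot spike recovery, dilution linearity and sensitivity on pooled medium. Wells typically take 50 µL, so reserve separate cultures or pools for mass spectrometry.
- Incubate cell-free medium with and without drug, because serum contains and generates isoprostanes. Claim release only above both this and untreated cultures, since dying cells may simply consume less.
- Collect at fixed intervals, spin, add 0.005% BHT and freeze at −80 °C.
- Normalize to starting organoid area and measure LDH in about 5 µL, since death itself can increase release.
- A drug plus ferrostatin-1 arm helps attribute the rise to peroxidation. Judge it against ferrostatin alone, which may lower the baseline too.

If the pilot fails, send fewer, pooled samples for LC-MS/MS alone. Avoid TBARS, which is too nonspecific in complete medium.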